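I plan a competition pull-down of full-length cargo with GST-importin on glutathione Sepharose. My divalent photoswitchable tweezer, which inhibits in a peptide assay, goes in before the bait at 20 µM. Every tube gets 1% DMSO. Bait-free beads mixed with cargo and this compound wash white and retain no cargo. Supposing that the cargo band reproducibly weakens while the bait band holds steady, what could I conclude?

Most people would ask about solvent, but your DMSO is the same throughout.

Your design does resemble one that misleads. Porous solids can soak up dissolved compounds, and tweezers of this family often cling to glutathione Sepharose, hiding their activity by leaving solution or by anchoring prey. That requires the particular compound to stick, though. Your bait-free beads keep neither colour nor cargo, which is the condition under which a pull-down is useful confirmation.

Go ahead and read it normally. Quantify cargo relative to bait and compare with the solvent lane. A reproducible fall would show that this tweezer, added first, hinders the full-length proteins from forming their complex.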